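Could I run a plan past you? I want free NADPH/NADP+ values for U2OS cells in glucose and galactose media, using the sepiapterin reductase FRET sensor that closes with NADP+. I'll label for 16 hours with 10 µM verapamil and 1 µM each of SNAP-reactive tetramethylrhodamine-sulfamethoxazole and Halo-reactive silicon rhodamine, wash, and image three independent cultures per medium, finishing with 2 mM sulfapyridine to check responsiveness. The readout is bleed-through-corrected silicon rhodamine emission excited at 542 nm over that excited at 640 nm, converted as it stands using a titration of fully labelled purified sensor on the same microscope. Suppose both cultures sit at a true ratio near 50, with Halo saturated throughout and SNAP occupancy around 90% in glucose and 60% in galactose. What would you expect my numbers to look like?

Your denominator counts every sensor carrying silicon rhodamine, but only those that also carry the donor contribute to the corrected numerator. The readout therefore scales with SNAP occupancy, giving 90% of the calibrated signal in glucose and 60% in galactose. Is that enough to matter? Yes, because lower FRET reads as less NADP+, and the conversion steepens sharply near the open limit.

For a rough illustration, take a midpoint ratio of 30 and a signal running from 1 when open to 4 when closed. A true ratio of 50 gives about 2.1. You would measure about 1.9 and 1.3, which convert to roughly 70 in glucose and 300 in galactose. With a narrower sensor range, galactose could fall off the curve entirely. So I'd expect a reproducible but false finding that galactose cells are much more reduced.

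Both cultures will still respond to sulfapyridine, but its plateau will be a third lower in galactose. Divide each cell's signal by its own plateau and normalise the titration likewise. Occupancy then cancels, and both should return to about 50.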